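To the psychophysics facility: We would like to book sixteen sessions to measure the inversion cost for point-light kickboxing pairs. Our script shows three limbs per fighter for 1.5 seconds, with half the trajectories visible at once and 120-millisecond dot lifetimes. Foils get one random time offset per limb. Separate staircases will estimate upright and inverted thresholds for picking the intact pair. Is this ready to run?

Thank you for the details. One line affects what the sessions can reveal: your foils alter the relations between components while keeping each component whole. Such a foil can share the target's overall character, and anything that obscures that character then acts on both sides of the comparison, with little net effect.

With one offset per limb, every punch and kick remains a natural movement. The scrambled kickboxers will probably still appear human, so turning the display over would degrade both pairs similarly. This scheme produces approximately equal thresholds, and you would spend sixteen sessions without obtaining the cost you came for.

Please make one change first, so that the joints within a limb receive different offsets. Draw three values between −kS/2 and +kS/2, where S is your 1.5 seconds and k is the staircased strength. Assign these to the three joints of every limb, permuting them afresh for each. Flip both alternatives on inverted trials and leave your other settings alone. You can then expect inverted thresholds about twice the upright ones.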